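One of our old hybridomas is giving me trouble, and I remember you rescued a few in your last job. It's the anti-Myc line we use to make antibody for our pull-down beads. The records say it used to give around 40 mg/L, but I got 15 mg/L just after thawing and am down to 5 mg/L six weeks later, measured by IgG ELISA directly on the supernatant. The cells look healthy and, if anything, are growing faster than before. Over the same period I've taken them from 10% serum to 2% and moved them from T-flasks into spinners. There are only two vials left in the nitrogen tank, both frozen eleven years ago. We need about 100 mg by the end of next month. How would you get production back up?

I'd reclone it now. Falling titre with faster growth usually means non-producers are taking over, and 15 mg/L at thaw suggests the stock was already mixed. Low serum or the spinners could be contributing, and mycoplasma is less likely but worth testing for this week.

Freeze some current cells, then thaw one old vial, which should be richer in producers, into 20% serum. Bank it within a few passages and leave the last vial alone. Plate four or five 96-well plates at 0.5 to 1 cell per well with a hybridoma cloning supplement, plus a couple from your current culture today. Screen single colonies by ELISA at 10 to 14 days, rank the best by output per cell, confirm Myc binding and freeze the top three.

Meanwhile, seed equal densities into flasks at 10% and 2% serum and a spinner at 2%, and compare antibody per cell after four days. If either flask restores output, go back to those conditions. For a same-day answer, stain for intracellular IgG heavy chain by flow cytometry, where a distinct negative population confirms non-producers.

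Allow four to five weeks for cloning and expansion. At 30 to 40 mg/L, 4 to 5 litres will cover 100 mg with purification losses. Grow it in whichever conditions worked best, using low-IgG serum to keep bovine antibody off your beads, harvest at about 50% viability and purify on protein G. A CELLine flask is handy if that volume is awkward. Start future batches from a fresh vial of your new bank, as the drift can recur.

The deadline is tight, so save all your supernatant and consider expanding the fresh thaw in parallel, since about 10 litres at 15 mg/L would also do. If the line is 9E10, its sequence is published and you can fall back on recombinant production or buy it in bulk. Get a quote now so you can order if the first screen disappoints.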